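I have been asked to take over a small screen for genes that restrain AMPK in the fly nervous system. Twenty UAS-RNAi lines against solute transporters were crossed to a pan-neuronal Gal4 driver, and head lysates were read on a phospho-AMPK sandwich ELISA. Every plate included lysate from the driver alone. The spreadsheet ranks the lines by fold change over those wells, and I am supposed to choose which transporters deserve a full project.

Neurons expressing a hairpin can raise head phospho-AMPK about two- to threefold even if that hairpin targets nothing in the fly. The extra phosphoprotein would be in the lysate, so reading it on a plate offers no protection. Our reference flies express no hairpin, which means irrelevant transporters could look like hits.

Before choosing, I need the same driver crossed to GFP and luciferase hairpins, matched to the library in background, vector, hairpin type and insertion site. I will also drive two or three hairpins against genes unconnected to AMPK to see how much lines vary. These will be reared with fresh candidate crosses, driver-only flies and undriven flies, then assayed on shared plates, with total AMPK and protein content measured too.

Each score becomes the normalized knockdown signal divided by the non-targeting signal, with a confidence interval. Lines clearly above the control hairpins go forward for confirmation with mutants. The others remain unresolved.

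The evidence for this background rise is narrow and comes from blots, so my own ELISA controls must set the cutoff.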